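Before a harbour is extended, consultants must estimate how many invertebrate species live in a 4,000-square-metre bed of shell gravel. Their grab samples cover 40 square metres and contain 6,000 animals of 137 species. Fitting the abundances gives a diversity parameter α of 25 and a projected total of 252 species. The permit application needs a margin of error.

**Why not use Fisher's standard error, √(α ln 2) ≈ 4.2?**

It describes a species count and ignores that 99% of the bed went unexamined.

**What replaces it?**

Calculate Var ≈ U + (U/α − X + x)²α/(s/α − x), with s species found and U = 252 − s unseen. For sampled area a, bed area A and n animals, ω = aα/n, x = a/(a + ω) and X = A/(A + ω).

**How much changes?**

The standard error reaches about 15, within the three- to fivefold increase typical of 1% coverage. Report 252 ± 30, provided the logseries holds throughout the bed.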